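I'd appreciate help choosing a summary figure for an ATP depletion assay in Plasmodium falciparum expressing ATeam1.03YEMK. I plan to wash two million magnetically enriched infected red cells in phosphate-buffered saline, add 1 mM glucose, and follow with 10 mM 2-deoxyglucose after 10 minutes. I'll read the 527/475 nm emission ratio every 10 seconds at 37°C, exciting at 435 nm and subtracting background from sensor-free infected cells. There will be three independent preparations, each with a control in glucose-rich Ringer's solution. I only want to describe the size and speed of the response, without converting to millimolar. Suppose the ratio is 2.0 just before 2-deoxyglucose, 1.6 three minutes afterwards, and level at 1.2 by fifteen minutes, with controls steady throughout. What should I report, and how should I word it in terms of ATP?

Your ratio falls by 0.8, or 40% of baseline, and 1.6 is exactly halfway to the plateau. The main risk is translating those numbers directly into ATP. The sensor saturates and retains a substantial ratio without ATP, so a 40% ratio drop could represent a much larger fractional loss. The plateau could also be the sensor's floor.

Blocking glycolysis can acidify the cytosol and dim the acceptor. That may contribute, but it is unlikely to explain most of such a large response when ATP is being consumed to phosphorylate 2-deoxyglucose. Your steady controls argue against bleaching or drift. They use a different buffer, but a flat trace in PBS with 1 mM glucose before addition would make that a minor concern.

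I would report amplitude and half-time for each preparation, alongside the baseline-normalised traces, and write: "2-Deoxyglucose lowered the ATeam emission ratio by 40%, from 2.0 to 1.2, with a half-maximal change at about 3 minutes and a plateau by 15 minutes, consistent with a rapid decline in cytosolic ATP. Controls remained stable." Keep both numbers attached to the ratio, and avoid saying that ATP fell by 40% or had a three-minute half-life.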